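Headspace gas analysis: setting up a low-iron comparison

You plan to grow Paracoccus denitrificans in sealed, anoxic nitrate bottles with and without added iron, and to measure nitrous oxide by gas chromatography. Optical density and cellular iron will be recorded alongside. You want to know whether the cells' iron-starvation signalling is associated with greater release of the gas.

Headspace nitrous oxide reflects production minus consumption, which can shift without any starvation signalling. In at least one Pseudomonas aeruginosa strain respiring nitrate anaerobically, iron omission virtually stops growth but hardly induces starvation transcripts, whereas calprotectin in replete medium allows growth and induces them strongly. Experience differs between labs, and Paracoccus may differ too. Measure a known iron-starvation transcript in triplicate replete, iron-omitted and replete-plus-calprotectin (10 µM heterodimer) bottles. Keep omission if it induces strongly. If only calprotectin does, and a usable iron source reverses the effect, run the gas series with calprotectin.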